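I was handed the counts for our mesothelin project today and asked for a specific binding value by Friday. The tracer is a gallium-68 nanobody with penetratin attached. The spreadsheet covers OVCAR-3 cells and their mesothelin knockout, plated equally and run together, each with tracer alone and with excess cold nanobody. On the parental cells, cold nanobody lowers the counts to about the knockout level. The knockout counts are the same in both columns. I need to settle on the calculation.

My default is total minus blocked, whose weakness is that it credits the receptor with everything the blocker removes. With penetratin attached, that deserves a moment's thought, because cold nanobody can sometimes displace the conjugate from receptor-independent sites as well. If that were happening here, I would see the knockout counts fall with blocker, and I would have to discount that fall.

They do not fall. These are matched cells from the same run, so I have direct evidence that the blocker leaves this tracer's background alone. Whatever sticks nonspecifically is present in both sets of parental wells and cancels. The blocked parental counts also land at the knockout level, which fits essentially complete competition.

I will therefore use ordinary subtraction. I will express the decay-corrected counts as percent of added activity, subtract blocked from total on OVCAR-3, and carry through the errors of both means. Dividing by the total gives me the specific fraction. I need no further experiment and can send the value as mesothelin-specific binding.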